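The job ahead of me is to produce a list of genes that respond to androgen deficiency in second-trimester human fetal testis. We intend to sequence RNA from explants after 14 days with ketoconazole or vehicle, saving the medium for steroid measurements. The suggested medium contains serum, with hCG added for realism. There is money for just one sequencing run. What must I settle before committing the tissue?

My gene list depends on the treated tissue really being short of testosterone. Ketoconazole achieves a reduction in these explants in serum without hCG, but adding hCG to all groups can leave none that is clear. The evidence there is scant, and I cannot say whether stimulation offsets a partial block or samples merely vary. Since results differ between labs, I will check both conditions before sequencing.

First, I will cut 1 mm³ fragments from at least three fetuses of our target age. Each goes into a 40 µL hanging drop of MEMα with 10% fetal bovine serum, 2 mM sodium pyruvate, 2 mM L-glutamine, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin.

Next comes the comparison that matters most. Every fetus supplies replicates for 0.1% DMSO and for 1 µM ketoconazole, each with no hCG and with 1 IU/mL hCG.

I will replace the medium every 48 hours for 14 days and measure testosterone by LC-MS/MS. Early and late collections stay separate, because a pool could hide controls that have faded by the time I extract RNA.

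Then I will compute 100 × (1 − drug/control), matching fetus, medium and period. Those percentages will guide me, rather than p-values.

If hCG reduces suppression and controls keep secreting without it, I will leave it out. If suppression is equal or better with it, I will keep the realism. Fading unstimulated controls would send me to try a shorter culture or the smallest hCG dose that supports them, followed by another suppression check. Poor suppression in both media would mean trying other ketoconazole doses while monitoring toxicity.

At this age I should expect to remove only about a third of the testosterone, so a short gene list might just reflect mild deficiency. I will submit RNA only after confirming that testosterone fell in the main series too.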